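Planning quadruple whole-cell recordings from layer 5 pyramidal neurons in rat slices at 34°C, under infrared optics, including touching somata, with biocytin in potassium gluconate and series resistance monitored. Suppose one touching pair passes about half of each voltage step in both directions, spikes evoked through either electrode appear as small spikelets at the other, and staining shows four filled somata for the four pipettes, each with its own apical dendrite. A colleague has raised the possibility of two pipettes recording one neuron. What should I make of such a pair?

With touching somata, two pipettes could end up on one cell, so it is worth asking what that would look like. Both would sample essentially the same membrane potential. After allowing for the voltage drop across the injecting electrode's series resistance, a step would appear at nearly full size in both, and each action potential would be full height and practically simultaneous in the two recordings.

This pair behaves differently. Poor bridge balance could distort the apparent transfer of a step, but it could not turn a full spike into a spikelet. Nor could one poor access explain it, since each electrode records full spikes when its own side is driven. Halved steps and much more strongly attenuated spikes are what a resistive junction charging a second cell's capacitance produces. The anatomy agrees independently: a shared cell should leave three filled neurons, whereas there are four, each with its own apical dendrite.

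I would therefore treat the pair as two distinct, strongly electrically coupled neurons, with a coupling coefficient of about 0.5 in each direction.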